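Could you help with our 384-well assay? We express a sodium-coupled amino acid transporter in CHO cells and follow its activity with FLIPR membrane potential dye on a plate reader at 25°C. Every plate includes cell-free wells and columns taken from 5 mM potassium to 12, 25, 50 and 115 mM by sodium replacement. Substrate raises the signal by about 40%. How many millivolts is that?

Your potassium columns can tell you, but only if K⁺ dominates the membrane potential in them. CHO and even HEK cells can fall well short of that.

Confirm that additions left dye and quencher concentrations unchanged. Subtract the cell-free signal and express each plateau relative to its own baseline, F0. Using your four steps, all above the 10 mM cutoff, fit ln(F/F0) = a − z × ln(K/5) and inspect it for curvature. This Nernst fit can get within about a tenth of the voltage-clamp answer. Avoid filling the Goldman-Hodgkin-Katz equation with textbook permeabilities, which can make the dye seem more sensitive than it is.

Now judge z, the apparent charge, against −0.7. A magnitude of at least 1 points to understated responses. Something like 0.3 may mean your cells depolarised much less than calculated, exaggerating responses by a factor of two or more. Do not use such a value without electrical confirmation, ideally perforated-patch clamp with simultaneous fluorescence. Plate background can also alter the slope, and the reference value comes from sparse single-cell data.

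Once satisfied, calculate ΔV = (25.7 mV/|z|) × ln(1.4), assuming your 40% is background-corrected.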